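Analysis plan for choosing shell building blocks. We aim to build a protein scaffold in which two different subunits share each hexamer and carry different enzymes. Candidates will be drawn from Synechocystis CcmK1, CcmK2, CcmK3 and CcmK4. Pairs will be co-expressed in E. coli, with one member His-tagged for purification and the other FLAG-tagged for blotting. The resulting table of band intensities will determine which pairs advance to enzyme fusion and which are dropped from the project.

Each band arises when a soluble His-tagged subunit is captured and brings FLAG-tagged subunits with it. Its intensity therefore depends on how much bait is recovered as well as on how much partner is attached, and tag position can change the result. A table built entirely with C-terminal tags would undersell CcmK3 with CcmK4, which do form mixed hexamers but yield less bait and a weaker band in that design. Tagging both N-termini weakens their signal too. We will therefore settle the tags before dropping any pair.

1. For CcmK3 with CcmK4, we will use His4 on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. For CcmK1 with CcmK2, we will tag both C-termini, which gives control-level signals. Other pairs will begin with C-terminal tags.

2. Only soluble subunits will serve as bait, which excludes CcmK3. Each bait will also be co-expressed with a FLAG-tagged copy of itself as its positive control.

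3. Every gene will have its own T7 promoter and terminator. Cultures will grow at 37°C and be induced with 0.2 mM IPTG for three to four hours.

4. Lysate, soluble fraction and eluate will be examined by stained gel and anti-FLAG blot beside the matching control.

5. Bait will be scored first. CcmK3 abolishes recovery of C-terminally His-tagged CcmK1 and reduces that of similarly tagged CcmK2. Any eluate without bait will be entered as uninformative.

6. Where bait is scarce or fragmented, we will first try relocating its tag. Where bait is sound but the partner is faint, we will try relocating FLAG before scoring the pair as poor.

7. CcmK3 with CcmK4 is expected to give an intense band below its control, and will not be penalized for that gap. Enzyme loading will be planned around an eluate that includes CcmK4 homo-hexamers, with the mixed hexamers probably holding mostly one CcmK3 to five CcmK4.

8. A pair will advance if it gives intact bait and a clear partner band that is absent when separately expressing cells are pooled before lysis. The tag arrangement that passed will become its parent construct for enzyme fusion.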